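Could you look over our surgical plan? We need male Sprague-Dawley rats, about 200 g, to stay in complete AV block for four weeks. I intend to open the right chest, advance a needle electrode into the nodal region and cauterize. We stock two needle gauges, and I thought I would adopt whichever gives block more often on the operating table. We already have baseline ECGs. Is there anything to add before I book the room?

Choosing by immediate block could reward an electrode that leaves you almost no usable animals. A powered needle adheres to heart muscle and rips it coming out. You could lose about half your rats to bleeding, and early block often fades. Count lasting block among all rats operated on.

I would replace both needles with surface contact.

1. Polish the end of a 3 cm length of 0.8 mm wire until round, and fix it to the pencil with insulating tape. Avoid a 2 mm tip, which usually catches the aorta and kills the rat.
2. Enter between the right third and fourth ribs, and hold back the auricle with a pointed cotton swab.
3. Lay the tip on the muscle between the fat pad and aorta, neither piercing the heart nor touching the vessel.
4. Apply 20 W for 5 seconds in coagulation mode. Repeat once if there is no block after a minute.
5. Watch closely for two hours, then take five-minute ECGs at one, two and four weeks.

Experience elsewhere is mixed, and some groups succeed with needles, so verify this in a small batch first.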